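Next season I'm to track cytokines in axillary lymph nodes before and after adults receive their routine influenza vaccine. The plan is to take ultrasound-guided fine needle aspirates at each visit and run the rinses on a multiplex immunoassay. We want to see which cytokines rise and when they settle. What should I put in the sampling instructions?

These are vaccine-stimulated armpit nodes. The second pass's richer, steadier Olink signal is established for capillary sampling of healthy level Va neck nodes, so here it is a reason to test before defaulting to the cleaner-looking first.

In three or four volunteers, I'll measure several intended cytokines in each pass's first 1 mL PBS flush and in an identically processed needleful of their finger-prick blood. If the first pass at least matches the second and tops blood in everyone, one puncture will do, unless we need more cells. If the second outperforms both, I'll specify it for every visit.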